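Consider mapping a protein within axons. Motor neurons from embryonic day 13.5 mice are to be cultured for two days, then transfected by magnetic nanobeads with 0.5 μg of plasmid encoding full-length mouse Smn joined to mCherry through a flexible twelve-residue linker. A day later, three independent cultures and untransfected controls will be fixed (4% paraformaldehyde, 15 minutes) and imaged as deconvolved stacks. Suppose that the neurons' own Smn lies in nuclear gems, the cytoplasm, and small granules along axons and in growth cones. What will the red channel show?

The obvious expectation is that Smn-mCherry will follow the neurons' own Smn, giving a few bright nuclear gems, cytoplasmic fluorescence, and small puncta along axons and in growth cones.

This could fail if the tag blocked Smn's interactions, or if overexpression drove the fusion into artificial aggregates. However, mCherry is monomeric, the flexible linker gives it room, and full-length Smn retains the domains that let it oligomerise with native Smn and join its usual complexes. The brightest cells may contain some oversized cytoplasmic foci, but a single day of expression is unlikely to overwhelm the pattern in moderately expressing neurons. A day is also enough for mCherry to mature and for granules to travel along these axons, and its fluorescence survives brief paraformaldehyde fixation.

Untransfected controls should show only faint autofluorescence, since native Smn carries no label. The straightforward expectation therefore holds: in transfected neurons, the red channel will show nuclear gems, cytoplasmic signal, and small granules extending along axons into growth cones.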